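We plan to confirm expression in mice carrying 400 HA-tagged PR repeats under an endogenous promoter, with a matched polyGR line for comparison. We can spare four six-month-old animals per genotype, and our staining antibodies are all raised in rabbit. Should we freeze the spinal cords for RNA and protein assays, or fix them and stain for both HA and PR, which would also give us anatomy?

Background from the mouse's own immunoglobulin is the usual worry, but rabbit primaries largely spare you that. I would look instead at whether your two confirmations could be defeated by one fault. When tests rest on a common requirement, its failure makes them wrong together, and their agreement feels like proof. A fluorescent reporter that retains a scrap of the native protein does this: the antibody meant to validate it binds the reporter itself, so the signals overlap however unfaithful the expression.

Your shared requirement is enough accessible epitope in fixed tissue, and here the error runs towards absence. You could discard a working line.

Long polyPR made from an endogenous promoter can be invisible to both antibodies, although identically tagged polyGR stains well and short, overexpressed polyPR shows up in nuclei. The reason is unresolved, so freeze the cords. Compare transcripts by quantitative RT-PCR, with one primer across an upstream exon junction and the other in the tag. Homogenize the remaining tissue in RIPA buffer with 2% SDS, sonicate, and spin at 13,000g for 20 minutes at room temperature. Run a polyPR sandwich immunoassay on the supernatant, using wild type for background and the polyGR line for specificity.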